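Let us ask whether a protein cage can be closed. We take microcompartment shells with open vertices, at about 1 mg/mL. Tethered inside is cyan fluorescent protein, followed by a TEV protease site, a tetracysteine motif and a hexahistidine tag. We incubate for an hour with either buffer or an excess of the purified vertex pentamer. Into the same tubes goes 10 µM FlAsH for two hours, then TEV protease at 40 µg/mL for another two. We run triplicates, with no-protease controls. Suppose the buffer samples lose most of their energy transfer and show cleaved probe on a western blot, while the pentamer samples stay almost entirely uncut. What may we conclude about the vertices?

Let's put the amounts on the board. If a shell is roughly 6 MDa, 1 mg/mL gives us about 0.17 µM shells and 2 µM vertices. TEV protease, at about 27 kDa, is 1.5 µM. With somewhere between a few and a few tens of probes per shell, we have substrate in the low micromolar range, so two hours should be ample, as the buffer samples confirm. For sizes, an open vertex is roughly 5 nm across, the protease about 4 nm, and the facet pores much smaller.

Could the leftover pentamer simply inhibit the protease? To turn mostly cut into almost uncut, it would need to remove well over 90% of the activity. Suppose we have roughly 10 µM spare. It would have to bind with submicromolar affinity, and we have no reason to expect that of a structural shell protein facing such a selective enzyme. Even if it carried a TEV site from purification, the Michaelis constant is tens of micromolar or more, so competition would be modest and would fade as it was cleaved. Cutting free probe with pentamer present would check this easily, but inhibition is an unlikely explanation.

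Could capping instead fool our fluorescence readout, by excluding FlAsH or holding the cleaved peptide near its donor? FlAsH is under 1 kDa and may well enter through the facet pores, and the no-protease controls show whether labelling occurred. More decisively, the western blot reports the peptide bond itself, regardless of labelling or fragment retention.

We may conclude that the open vertices are the protease's main way in and that added pentamer plugs them. Since one remaining hole should eventually expose a shell's contents, near-complete protection suggests that most shells are fully or almost fully capped. They are closed to a protein of this size over two hours, though they may still pass small molecules.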